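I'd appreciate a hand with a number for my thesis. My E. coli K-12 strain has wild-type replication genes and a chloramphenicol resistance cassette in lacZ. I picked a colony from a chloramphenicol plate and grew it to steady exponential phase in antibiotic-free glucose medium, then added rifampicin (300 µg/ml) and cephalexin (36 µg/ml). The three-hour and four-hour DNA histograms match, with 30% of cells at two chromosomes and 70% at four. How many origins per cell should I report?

You can report 3.4 origins per cell, using the ordinary weighted mean: 2 × 0.30 + 4 × 0.70.

Chloramphenicol causes trouble when it is the drug used to stop initiation. Origins can then keep firing for longer than in rifampicin, even though translation has stopped, making the count an upper bound despite tidy peaks. Reports on this are mixed, so anyone using it that way should check both drugs on a split culture. Your chloramphenicol was only in the selection plate. You arrested the cells with rifampicin and cephalexin, so you need neither that comparison nor an adjustment.

The matching histograms and discrete peaks support completed replication, and nothing in your strain suggests the excess DnaA activity that can defeat rifampicin.

To finish, calculate the same mean for each independent culture and give the average and spread. State the medium, temperature, drug concentrations and incubation time, and describe the result as origins per cell at drug addition, estimated by rifampicin and cephalexin runout.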